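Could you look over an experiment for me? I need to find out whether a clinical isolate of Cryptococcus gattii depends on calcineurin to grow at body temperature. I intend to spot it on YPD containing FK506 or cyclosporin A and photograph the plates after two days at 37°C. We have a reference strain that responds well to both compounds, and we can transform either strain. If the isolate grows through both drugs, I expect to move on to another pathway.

Don't move on because of those plates. There is a tolerant C. gattii strain that both drugs impair only modestly on agar at 37°C, yet deleting its calcineurin catalytic subunit clearly impairs growth there. The difference is plainer for FK506 than for cyclosporin A. Your isolate may or may not behave that way, so if it tolerates both, proceed as follows.

First, make two independent deletions of the catalytic subunit in the isolate, and two in your sensitive reference. Agreement within a pair guards against a stray mutation in one transformant. Comparing these mutants with their parents is what will answer your question.

Second, spot fivefold dilutions of all six strains on YPD alone, YPD with 1 µg/mL FK506 and YPD with 100 µg/mL cyclosporin A. Incubate sets at 24°C and 37°C for 48 hours. The cooler set separates general sickness from a defect at high temperature. This gives a qualitative reading of dependence, though it won't explain a weak drug effect.

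Third, start triplicate shaken YPD cultures of mutants and parents at 0.2 OD600/mL, and follow them for 96 hours at both temperatures. Mutants of the tolerant strain I mentioned outgrow those of sensitive strains on agar at 37°C, but in liquid they do about as badly as other C. gattii calcineurin mutants. Report both assays, since we don't know that either is more accurate.

Finally, if you want a drug to replace the mutants in later work, repeat the spotting with vehicle, the standard dose and a higher soluble dose, each with and without pretreatment. Accept a treatment only if it lowers the parent to the untreated mutant's level and does no further harm to the mutant at either temperature. Otherwise, stay with the mutants.

Keep calcineurin in your project until both the plate and flask comparisons are done.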